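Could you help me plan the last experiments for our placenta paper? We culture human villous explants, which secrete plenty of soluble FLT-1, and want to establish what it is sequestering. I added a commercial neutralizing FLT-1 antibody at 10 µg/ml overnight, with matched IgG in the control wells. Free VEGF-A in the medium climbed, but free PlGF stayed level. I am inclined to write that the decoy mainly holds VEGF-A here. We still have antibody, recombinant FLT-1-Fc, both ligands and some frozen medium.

Before writing that, find out whether your antibody can remove PlGF from FLT-1. Leaving turnover aside, you measured the amount bound times the share released. An antibody can free VEGF-A and leave PlGF in place despite their overlapping sites, whatever its label says. The evidence for this is limited to one antibody on immobilized receptor, with unknown reach in tissue, so you need to test your own reagents.

1. Make the complexes first. Coat wells with FLT-1-Fc, block, and add either VEGF-A or PlGF. Try 2 ng/ml for two hours at room temperature. Starting with antibody would only tell you whether it stops new binding.
2. Challenge them for about six hours with ligand alone, ligand with isotype IgG, or ligand with your antibody. Keep the ligand concentration the same throughout, and bracket your culture dose, for example with 1, 3, 10 and 30 µg/ml.
3. Wash and develop with the appropriate biotinylated anti-ligand antibody and streptavidin-HRP. Make sure the ligand-only wells read clearly above background without saturating.
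4. Subtract background, then compute 1 − (antibody signal / isotype signal) for each ligand and dose. This displaced fraction is the number your claim most depends on.
5. Check both ELISAs. Adding your antibody to the standards should change nothing. Adding excess receptor should reduce the free fraction to about Kd / (Kd + R), with R the molar concentration of receptor sites. Passing says nothing about displacement.
6. Return to the explant data. If VEGF-A is displaced, its rise supports sequestration without giving the pool size. If PlGF is displaced too, its flat level suggests a small pool or fast clearance. If PlGF resists, you have excluded neither its sequestration nor its importance.
7. Should it resist, measure PlGF–FLT-1 complexes in your frozen medium, switch to a validated displacer, or deplete the receptor. Knockdown aimed at the soluble isoform's unique region would also distinguish soluble from membrane FLT-1, which an antibody to their shared ectodomain cannot.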